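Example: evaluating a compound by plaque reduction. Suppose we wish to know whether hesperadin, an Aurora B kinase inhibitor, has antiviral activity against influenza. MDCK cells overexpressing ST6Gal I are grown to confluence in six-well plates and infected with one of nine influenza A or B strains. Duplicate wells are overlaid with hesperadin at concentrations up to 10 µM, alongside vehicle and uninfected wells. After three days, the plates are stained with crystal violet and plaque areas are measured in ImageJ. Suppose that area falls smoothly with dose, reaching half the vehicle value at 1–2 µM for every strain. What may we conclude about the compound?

Let's begin with what the stain shows. Crystal violet colours attached cells, and a plaque is a hole where spreading infection has destroyed them. Smaller plaques therefore mean that more of the monolayer has survived.

We should ask whether hesperadin could shrink plaques simply by poisoning the host, since Aurora B is needed for cell division and the exposure lasts three days. To explain our curve, toxicity would have to be substantial at 1–2 µM. But killing on that scale would thin or strip the monolayer, giving pale wells and more cleared area, whereas we are measuring smaller holes in a stained lawn. The cells are also confluent and dividing little, which blunts the effect of a mitotic inhibitor. General cell killing is therefore an unlikely explanation.

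Could the cells stay attached yet become too unhealthy to make virus? That is possible, and similar potency across nine strains would fit a host effect. However, it fits a conserved viral target or a specific host factor equally well, and nothing here points to general sickness. Drug-treated uninfected cells, read with a viability assay at three days, would put a number on the margin.

We might also be tempted to credit Aurora B itself. Hesperadin inhibits that enzyme at far lower concentrations, and at micromolar levels it can reach other kinases, so the target remains open without altering the observed effect.

We may conclude that hesperadin inhibits multicycle growth or spread of influenza A and B in these cells, with a plaque-area EC50 of about 1–2 µM across all nine strains. That is broad anti-influenza activity in culture. A selectivity index needs the matched cytotoxicity curve, and claims about mechanism or usefulness in animals need their own experiments.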